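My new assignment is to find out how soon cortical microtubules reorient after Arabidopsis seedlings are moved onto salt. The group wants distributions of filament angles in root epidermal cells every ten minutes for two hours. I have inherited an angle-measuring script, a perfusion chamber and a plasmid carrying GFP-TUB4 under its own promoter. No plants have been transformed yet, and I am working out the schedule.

Angles will mean nothing unless the script sees filaments, and this wild-type fusion stays in the cytosol of root cells even when shoots label well. My first job is therefore to mutate tubulin's Thr166 to alanine, keeping the native promoter and N-terminal GFP. That change gives strong root labelling with no reported growth defect. Before adding salt, I'll check root filaments in roughly ten lines and compare growth and twisting with untransformed plants. Since normal dynamics remain unestablished for T166A, I'll also verify the reorientation timing with an independent marker.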